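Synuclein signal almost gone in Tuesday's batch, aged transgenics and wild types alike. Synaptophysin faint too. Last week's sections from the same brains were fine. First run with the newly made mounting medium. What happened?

The new mounting medium is the prime suspect. Two markers fading across genotypes, in brains that stained well last week, points to a shared step. Wrong pH or degraded or incorrectly prepared antifade can suppress fluorescence.

1. Image one of last week's slides at the same settings. If that is also dim, check the microscope.
2. Check the medium's pH with paper, aiming for about 8 to 8.5, and review the recipe, particularly whether the buffer went in. Discard it if it contains phenylenediamine and has turned dark brown. That antifade can also damage cyanine dyes.
3. Soak the coverslip off one of Tuesday's slides in PBS, wash three times for 10 minutes, and remount in the old medium or a commercial one. If signal returns, remount the rest promptly.
4. If it stays faint, the dyes may be permanently damaged or the staining itself failed. Stain two spare sections together, check them in PBS, then mount one in each medium. Weak signal before mounting points to the secondaries, buffers or a missed step.

Keep the slides cold and dark meanwhile. Reapplying secondaries may rescue them for qualitative use, but stain fresh sections for any intensity comparison, since recovery can be uneven.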